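A growing chromatographic peak can suggest that an added enzyme has raised a leaf's output of the drug precursor taxadiene. In fact, the enzyme raises a native compound that emerges almost simultaneously and shares its main ions. The treatment changes the background.

A sizing column can similarly "confirm" a four-subunit protein that really has six, because compact or dissociating assemblies read low. In both cases, something unexpected occupies the expected position.

**Worked case**

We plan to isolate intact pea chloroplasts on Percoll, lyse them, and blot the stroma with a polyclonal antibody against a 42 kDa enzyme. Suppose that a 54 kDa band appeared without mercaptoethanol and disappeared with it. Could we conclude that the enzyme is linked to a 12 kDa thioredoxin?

The claim rests on one position and its response to treatment. Any other occupant that responds similarly will be credited to the target. Here the supposed complex corresponds to taxadiene, omitting reductant to adding the enzyme, and the Rubisco large subunit (RbcL), abundant in stroma, to the native compound.

We could not conclude linkage. Limited evidence from Arabidopsis leaves shows that RbcL can give more nonspecific signal when unreduced, by an unknown mechanism. Suspect it first in pea as well. Overlay a total-protein stain, look for monomer loss, and probe unreduced stroma with preimmune serum, an unrelated antibody and secondary alone. Meanwhile, report the band as possible nonspecific detection of RbcL, which leaves a real complex unproven.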